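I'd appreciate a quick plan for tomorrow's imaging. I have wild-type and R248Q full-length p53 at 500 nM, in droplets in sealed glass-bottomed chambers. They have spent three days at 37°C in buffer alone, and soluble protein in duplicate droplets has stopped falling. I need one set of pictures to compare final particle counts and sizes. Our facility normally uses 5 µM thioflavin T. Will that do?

Yes, use 5 µM. Thioflavin T becomes a concern when it accompanies dilute p53 through assembly, where 10 µM can hold back aggregation and about 1 µM is the sensible starting level. Your proteins aggregated in buffer alone and have reached a plateau. The dye cannot have influenced that growth, so ordinary endpoint staining is appropriate.

Filter your stock and read its absorbance to confirm the concentration. Gently add the same small volume to each droplet to reach 5 µM, leaving the samples in their chambers so that you do not lose sticky particles in transfer. Prepare a buffer droplet with dye as a blank.

Give every sample the same staining time, then photograph several fields per droplet with identical illumination and exposure. Apply one background correction and detection threshold throughout, and compare counts and areas across replicate droplets. There is no need to regrow the samples in a series of dye concentrations for this comparison.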